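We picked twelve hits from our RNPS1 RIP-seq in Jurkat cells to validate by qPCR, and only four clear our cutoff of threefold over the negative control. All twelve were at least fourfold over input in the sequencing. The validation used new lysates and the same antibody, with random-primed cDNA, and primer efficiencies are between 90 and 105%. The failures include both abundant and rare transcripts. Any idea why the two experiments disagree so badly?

My best bet is that you are comparing different ratios. Sequencing measured IP over input, while your qPCR cutoff uses the negative control. Assuming that is IgG or beads alone, a sticky transcript can pass the first test and fail the second.

Recalculate your existing Cqs as percent input for IP and control separately, then divide each IP value by that of two or three transcripts unenriched in the sequencing. That helps separate these causes, likeliest first:

1. Background differs between transcripts. If enrichment over input reproduces but the control is also high, preclear and try washes with 300 mM NaCl. If your negative is a transcript, RNPS1 may bind it too, so try a mitochondrial mRNA. Even intronless mRNAs can weakly bind its exon junction complex partners, though not with every transcript or protocol, so check your negative against the same amplicon in IgG.
2. The original estimates were inflated by selecting top hits. Failures clustered around twofold suggest this, so check agreement between sequencing replicates.
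3. The amplicons miss the enriched region or isoform. Compare them with the coverage tracks and redesign, especially if the RNA was fragmented.
4. The new IPs were weaker. Suspect this if even the four successes dropped, and check RNPS1 recovery by western.

If it remains unclear, run three fresh IPs with matched input and IgG, and use RNPS1 knockdown or a second antibody to settle borderline hits. Test any leftover sequencing RNA first, since that separates measurement differences from IP differences.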